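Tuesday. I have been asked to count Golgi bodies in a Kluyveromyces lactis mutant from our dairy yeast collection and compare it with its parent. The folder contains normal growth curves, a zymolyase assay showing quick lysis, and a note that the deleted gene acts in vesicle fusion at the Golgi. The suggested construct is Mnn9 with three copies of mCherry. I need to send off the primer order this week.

That weak wall bothers me, because Mnn9 helps make wall mannan. Despite normal growth, this mutant might not tolerate the tag. Poor recycling could also drain Mnn9 from the Golgi, making me undercount with any tag. I will choose a Golgi protein outside mannosylation and the damaged fusion step, ideally one already tagged in this strain. I am extrapolating from one Saccharomyces mutant, so I will transform both strains alongside a control locus, confirm the compartment in the parent, and compare total and punctate signal before counting.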